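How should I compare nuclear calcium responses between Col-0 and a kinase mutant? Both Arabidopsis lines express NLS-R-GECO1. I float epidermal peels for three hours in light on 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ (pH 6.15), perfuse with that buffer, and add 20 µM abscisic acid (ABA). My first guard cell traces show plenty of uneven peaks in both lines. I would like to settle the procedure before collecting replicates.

Leave the CaCl₂ out of your perfusion buffer, while keeping it for the three-hour opening step. Low calcium and high potassium sound like resting conditions, but 20 µM is enough to keep these nuclei fluctuating. A mutant with a poor ABA response can still produce those fluctuations and so resemble Col-0. They also lift baseline fluorescence, making real responses look smaller.

Image at ten-second intervals through five minutes of the modified buffer, 45 minutes of ABA in the modified buffer, and five minutes of 100 mM CaCl₂ as a sensor check. You do not need EGTA. Start promptly, as a long spell without calcium could reduce responsiveness.

Take the mean of the first 30 frames as F₀ and plot (F − F₀)/F₀. Score excursions that rise and fall by 0.5 or more, if your noise allows, and report the trapezoidal area too.

This advice has a small evidence base, so verify it on your rig. Run both buffers for the full duration with a vehicle switch, and make sure Col-0 still responds to ABA without added calcium.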